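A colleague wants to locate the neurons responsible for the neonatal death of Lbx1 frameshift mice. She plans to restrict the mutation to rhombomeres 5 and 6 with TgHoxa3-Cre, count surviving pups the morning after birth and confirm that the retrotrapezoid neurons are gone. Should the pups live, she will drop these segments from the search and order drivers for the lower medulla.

Review: This cross would send the search away from the right region. TgHoxa3-Cre recombines only part of r6 at E11.5, and pups carrying the conditional frameshift with this driver survive. They retain the Lbx1/Phox2b (dB2) neurons beside the nucleus ambiguus, which probably originate in caudal r6. MafB-Cre recombines the whole of r6. With it, the same mutation leaves no recognizable group at that site, and pups die within about two hours.

The retrotrapezoid control would give false reassurance, since both drivers eliminate those neurons. It confirms that Cre worked in one population and says nothing about the rest of r6.

She should first cross each driver to the same nuclear reporter, stain E11.5 embryos for Lbx1, Phox2b and the r6/r7 boundary marker Hoxb4, and score the labeled fraction of dB2 cells in each animal. She should also attend the mutant deliveries, because a morning count would miss the breathing failure and could miss the dead pups altogether. Approve the project with MafB-Cre as the main driver, and keep r5/r6 in the search.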